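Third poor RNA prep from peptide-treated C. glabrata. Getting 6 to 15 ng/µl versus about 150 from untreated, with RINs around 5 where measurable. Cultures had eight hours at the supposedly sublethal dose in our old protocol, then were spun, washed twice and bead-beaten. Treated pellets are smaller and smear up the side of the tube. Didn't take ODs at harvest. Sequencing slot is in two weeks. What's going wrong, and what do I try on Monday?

Most likely that dose is killing the cells over eight hours, which would explain the small, smeary pellets and degraded RNA. Washing then loses fragile cells and gives RNases time to work. Peptide-treated cells can also just pellet badly.

On Monday, treat log-phase cultures with the full, half and quarter dose alongside an untreated control, sampling at 30 and 60 minutes. If the old dose was scaled up from buffer killing or borrowed from another analogue, add a few lower dilutions, since a salt-tolerant peptide may need no increase in medium. Record OD and plate for CFU. Spin once, skip the washes and snap-freeze, then bead-beat matched cell numbers directly in cold TRIzol or lysis buffer.

Falling CFU confirms killing, while normal CFU with poor RNA points to extraction, in which case try hot acid phenol. Take the highest dose that preserves viability and gives a RIN of at least 7 to 8, and grow your replicates that week, freezing spare pellets.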